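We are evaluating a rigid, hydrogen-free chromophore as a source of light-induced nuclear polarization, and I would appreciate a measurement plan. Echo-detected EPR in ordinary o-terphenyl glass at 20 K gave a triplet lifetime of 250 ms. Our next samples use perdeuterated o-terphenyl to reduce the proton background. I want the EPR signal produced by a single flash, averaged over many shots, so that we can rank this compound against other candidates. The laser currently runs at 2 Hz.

Establish the lifetime in the perdeuterated glass before ranking anything. The host contributes to triplet decay even when the guest has no hydrogen, and deuteration can reduce that contribution. One possible, unproven reason is that C–D vibrations take up electronic energy less readily than C–H vibrations.

1. Assess the sensitivity. Your decay rate is 4 s⁻¹. Taking away just 1 s⁻¹ would extend the lifetime by a third, whereas a candidate lasting 10 ms would change by about 1%.

2. Make a working estimate. Multiplying by 1.3 to 1.4 gives 325 to 350 ms. The basis for this range is narrow, and your host may behave differently, especially if another decay channel dominates.

3. Pick a cautious starting rate. With r as the tolerable surviving fraction, f ≤ 1/[τ ln(1/r)]. Using 350 ms and r = 0.01 gives 0.62 Hz, so begin at 0.4 Hz. Your present 2 Hz already leaves about 14% of the triplets, and could leave 24% in the new host, which would distort a single-flash amplitude.

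4. Measure the decay. Collect echo intensity against time after the flash over at least five expected lifetimes, here about 1.8 s. This is the most important step, because it replaces the estimate.

5. Fit the two processes separately. Spin polarization fades first, and the thermalized, absorptive signal then decays. The slower constant is the lifetime only if spin–lattice relaxation is much faster.

6. Recalculate f from that lifetime. Acquire at f and at f/2, and accept the setting only if the signal per shot and the lifetime agree.

7. Record the host, isotopic composition and temperature. Match these in any phosphorescence cross-check.

If you want to attribute a change to deuteration, prepare both glasses identically and calculate Δk = 1/τ_H − 1/τ_D. Otherwise, residual oxygen or glass quality could explain the difference.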